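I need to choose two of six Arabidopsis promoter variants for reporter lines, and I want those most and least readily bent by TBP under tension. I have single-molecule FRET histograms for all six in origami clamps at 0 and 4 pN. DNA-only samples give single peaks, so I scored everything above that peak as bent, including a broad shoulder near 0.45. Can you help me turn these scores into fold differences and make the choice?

Check the shoulder before calculating ratios. It may require protein and origami together, so measure each labelled variant as a free duplex with TBP. If it is absent there but persists on origami across forces, variants and proteins, give it a fixed-area Gaussian and rescore using f = A_bent/(A_bent + A_unbent). Counting a background share m as bent adds m(1 − f), inflating weak variants most and compressing your fold differences. If a duplex retains the shoulder, or it tracks force, fit it freely and investigate before choosing, because it could be real bending.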